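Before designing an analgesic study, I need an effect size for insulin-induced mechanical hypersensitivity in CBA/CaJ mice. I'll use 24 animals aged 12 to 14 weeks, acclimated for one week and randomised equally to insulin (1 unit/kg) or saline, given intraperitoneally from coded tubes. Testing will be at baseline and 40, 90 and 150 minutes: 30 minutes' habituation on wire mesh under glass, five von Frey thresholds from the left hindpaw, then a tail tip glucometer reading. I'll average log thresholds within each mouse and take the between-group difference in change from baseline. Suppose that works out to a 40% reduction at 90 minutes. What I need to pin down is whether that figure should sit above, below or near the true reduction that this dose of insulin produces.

The tubes deserve the first look, because dilute insulin sticks to plastic and glass. At a typical 0.1 unit/ml you have only about 3.5 µg/ml, so small aliquots left standing could lose enough to weaken the response. A few millilitres freshly prepared in low-binding tubes should lose little, and your glucose readings will expose serious underdosing. The phenolic preservative is absent from your saline control, but after roughly thousandfold dilution it is an implausible cause of paw sensitisation.

Tail sampling, repeated probing and time on mesh without food could all shift thresholds. Both groups receive them, however, so shared drift subtracts out, and bleeding follows each test. They would need to affect insulin-treated mice much more strongly to distort your estimate.

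Hypoglycaemic mice can also cool on mesh and become sluggish, raising withdrawal thresholds and hiding sensitivity. That mainly accompanies deep hypoglycaemia, whereas 1 unit/kg in unfasted mice usually produces a moderate, transient fall.

I would expect your 40% to sit near the true reduction at 90 minutes, with no substantial bias either way. Back-transformed, it is a threshold ratio of 0.60 relative to the control change. Fix 90 minutes as the endpoint beforehand, and power the analgesic study for the fraction of that log difference you hope to reverse.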